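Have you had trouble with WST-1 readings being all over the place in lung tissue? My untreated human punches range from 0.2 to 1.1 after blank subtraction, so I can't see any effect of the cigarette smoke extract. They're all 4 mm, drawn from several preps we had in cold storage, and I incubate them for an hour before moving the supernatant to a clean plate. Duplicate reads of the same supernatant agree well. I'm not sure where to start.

This is a common problem with lung punches, and my best bet is that yours contain very different amounts of living tissue because they come from different preps and storage times. Your duplicate reads clear the plate reader. Start by plotting the untreated values by prep and days in the cold. If they separate, run each experiment within one prep at one storage age, ideally under a week, after overnight recovery in medium at 37 °C. If the weak ones spent over two weeks in TiProtec, try storing part of your next prep without its iron chelators, which at that age can lower metabolic activity even when live/dead staining looks fine.

If the spread is just as wide within a prep, suspect tissue content. A 4 mm punch can be mostly airspace and agarose, or contain a dense vessel or airway, and slice thickness varies too. Punch uniform parenchyma from neighboring slices. The other candidate is uneven reagent access, so keep punches flat and submerged, use one master mix at 1:10, and shake gently with identical timing. Spin the supernatant, read at 450 nm and subtract a reference above 600 nm.

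The most useful change is to make each punch its own control. Run WST-1 after recovery, wash well, treat, then repeat it and compare the after/before ratio with that of untreated punches. Exclude weak punches before randomizing, using a preset rule such as less than half the prep's median. Use four to six per condition and count donors as your n.

Try this first on a dozen untreated punches from one prep, read on consecutive days, plus three killed with 1% Triton X-100. If the high ones stay high, baseline normalization should work. If your 0.2 punches resemble the killed ones, check them with live/dead staining and move to fresher stock if they're dead, or intact but still inactive. If the ratios are still noisy, switch to LDH release as a fraction of each punch's total.

When you return to smoke extract, make it fresh, standardize it by absorbance at 320 nm and try roughly 1 to 20%. Rinse it off before adding WST-1 and include tissue-free blanks, because it can add signal and mask toxicity.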